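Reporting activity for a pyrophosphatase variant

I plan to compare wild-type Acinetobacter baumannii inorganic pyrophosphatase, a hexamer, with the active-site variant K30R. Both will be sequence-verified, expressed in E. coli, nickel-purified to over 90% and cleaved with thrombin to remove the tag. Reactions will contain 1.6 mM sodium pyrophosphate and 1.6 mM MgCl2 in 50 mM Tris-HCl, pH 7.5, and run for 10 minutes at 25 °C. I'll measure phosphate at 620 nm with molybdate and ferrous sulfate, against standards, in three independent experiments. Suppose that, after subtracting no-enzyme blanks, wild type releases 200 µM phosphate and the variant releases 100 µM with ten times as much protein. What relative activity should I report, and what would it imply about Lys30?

Report K30R as having about 5% of wild-type specific activity under these conditions, a roughly 20-fold reduction, with the spread from your three experiments. This implies that Lys30 is important for efficient hydrolysis and that arginine substitutes poorly for it.

The variant releases half as much phosphate with ten times as much protein, so the ratio is (100/200)/10 = 0.05. Each pyrophosphate yields two phosphates, so wild type has consumed 100 µM of the 1,600 µM substrate, about 6%, and the variant about 3%. These conversions are low enough for the ten-minute endpoints to be reasonable estimates of initial rates.

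Could the loss simply reflect misfolding? That would require the substitution to disable most of the protein while leaving it soluble and purifiable. Lysine to arginine keeps the positive charge, and this side chain sits in a solvent-accessible active-site cavity, where such a change is unlikely to upset the fold of a stable hexamer. A local effect is much more plausible. Active-site lysines in these enzymes help bind and position pyrophosphate, and arginine's larger guanidinium group presents its charge with a different geometry.

The result therefore supports a role for Lys30 that positive charge alone cannot fulfil. Since you are measuring at one substrate and magnesium concentration, describe the 5% as relative specific activity, which can reflect weaker binding, slower turnover or both.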